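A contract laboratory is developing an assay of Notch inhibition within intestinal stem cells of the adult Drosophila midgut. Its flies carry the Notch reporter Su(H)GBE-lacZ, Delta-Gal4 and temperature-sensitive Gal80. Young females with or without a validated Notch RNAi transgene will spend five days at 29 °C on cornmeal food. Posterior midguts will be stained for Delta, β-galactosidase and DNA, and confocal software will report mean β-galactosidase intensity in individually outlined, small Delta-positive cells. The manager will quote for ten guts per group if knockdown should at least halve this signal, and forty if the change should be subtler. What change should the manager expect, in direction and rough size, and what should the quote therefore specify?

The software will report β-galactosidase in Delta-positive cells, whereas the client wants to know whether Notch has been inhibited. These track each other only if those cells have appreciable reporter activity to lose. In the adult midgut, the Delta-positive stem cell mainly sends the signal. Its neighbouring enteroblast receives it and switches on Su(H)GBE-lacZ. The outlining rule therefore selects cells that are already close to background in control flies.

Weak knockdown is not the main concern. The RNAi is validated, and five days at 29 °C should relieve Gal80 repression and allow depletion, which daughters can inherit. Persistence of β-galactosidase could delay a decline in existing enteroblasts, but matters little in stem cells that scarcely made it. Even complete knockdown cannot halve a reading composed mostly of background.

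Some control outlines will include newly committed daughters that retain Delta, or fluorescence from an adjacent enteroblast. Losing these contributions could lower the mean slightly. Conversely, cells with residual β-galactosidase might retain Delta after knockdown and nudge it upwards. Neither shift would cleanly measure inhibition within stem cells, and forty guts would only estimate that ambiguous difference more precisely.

The assay is still being developed, so the reporter need not be treated as fixed. Are the stem cells truly without Notch activity, or merely below this construct's detection limit? Sending Delta does not prevent a cell from receiving a little, and a background reading fits either explanation. Comparing a native Notch target in stem cells with and without the RNAi would separate them.

The outcome, and the right target, could only be learned by trying. In the little testing reported so far, E(spl)mβ-lacZ was found to label stem cells weakly and enteroblasts strongly, with the stem cell signal falling towards background when Notch is depleted. Its spread between guts is not established well enough to promise that ten will suffice.

The manager should expect essentially no change with the present flies, and should quote for the same stem cell measurement using E(spl)mβ-lacZ. Because the faint signal risks being confused with staining background, specify a reporter-free control, and confirm the fall in a few guts before fixing the number per group.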